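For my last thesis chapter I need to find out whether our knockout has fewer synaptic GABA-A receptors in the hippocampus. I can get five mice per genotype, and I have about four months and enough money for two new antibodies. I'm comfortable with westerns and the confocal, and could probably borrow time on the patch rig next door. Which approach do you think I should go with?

I'd use confocal immunostaining, spending the money on a knockout-validated antibody to the γ2 subunit and a VGAT antibody from another species. Most synaptic GABA-A receptors contain γ2, and VGAT tells you which clusters are at inhibitory terminals.

1. Spend the first month optimising on spare wild types, because standard fixation masks synaptic receptors. Start with fresh-frozen 14 µm sections fixed in 2% PFA for 5 to 10 minutes.
2. Freeze one hemisphere per mouse for sections, and keep the other hippocampus for a γ2 western. This measures total protein, so it can't answer the question alone.
3. Stain both genotypes together. Image the CA1 pyramidal layer and stratum radiatum at 63x in three or four sections per mouse, blind and with fixed settings.
4. Measure the density and intensity of γ2 clusters touching VGAT, plus VGAT density, to separate fewer receptors from fewer synapses.
5. Compare one mean per mouse. Five per group will only reliably detect a large difference.

Recording miniature IPSCs is better if your claim is about function and someone next door can patch for you, with smaller amplitudes suggesting fewer receptors per synapse. Learning from scratch could take all four months. If the staining isn't working by week six, switch to slice biotinylation and westerns, and describe the result as surface receptors.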